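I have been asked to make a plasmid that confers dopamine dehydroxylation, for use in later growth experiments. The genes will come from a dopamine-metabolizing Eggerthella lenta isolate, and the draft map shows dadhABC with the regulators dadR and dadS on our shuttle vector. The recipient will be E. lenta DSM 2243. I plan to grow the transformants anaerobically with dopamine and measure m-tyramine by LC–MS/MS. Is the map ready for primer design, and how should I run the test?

An insert this short would be a mistake in Gordonibacter urolithinfaciens. There, the dopamine enzyme is inactive with only its subunits and regulators, because it needs accessory genes that the host does not functionally replace. For that species I would clone all of dadhA–I with dadR and dadS.

My recipient, though, is E. lenta DSM 2243, and subunits plus regulators are enough for this enzyme in that strain. The draft already has what it needs, so the work can go as follows.

1. I will locate dadhABC, dadR and dadS in the donor genome and choose fragment boundaries that keep their native promoters and ribosome binding sites.
2. I will amplify the fragments with a high-fidelity polymerase, assemble them into the shuttle vector and sequence the whole plasmid. Escherichia coli will serve only to propagate the DNA.
3. I will introduce the construct and the empty vector into DSM 2243 in parallel, select transformants and confirm them by PCR.
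4. I will grow several independent colonies of each anaerobically with dopamine. The donor isolate will be my positive control, and uninoculated medium will show how much dopamine disappears without cells.
5. I will sample at inoculation and after growth, remove the cells and measure dopamine and m-tyramine against authentic standards.
6. I will score activity as m-tyramine formed above the empty-vector level. Dopamine can be lost to oxidation, and a protein band says nothing about turnover, so the product is the measurement that counts.

A longer insert would add assembly work that this recipient does not call for. I am keeping the map as drawn and ordering primers for dadhABC, dadR and dadS.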